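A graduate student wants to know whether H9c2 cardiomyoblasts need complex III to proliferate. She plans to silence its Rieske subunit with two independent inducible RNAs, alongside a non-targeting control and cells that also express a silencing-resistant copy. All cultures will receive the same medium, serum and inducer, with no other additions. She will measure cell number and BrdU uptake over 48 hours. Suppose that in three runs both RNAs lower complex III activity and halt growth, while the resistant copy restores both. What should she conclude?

A hasty answer would reject her conclusion on the grounds that repeatable arrest of H9c2 cells does not implicate complex III. That would apply a problem with a particular reagent to an experiment that never uses it.

**1. When does that objection hold, and does it hold here?**

It holds when the arrest is produced by high-dose antimycin A. At 50 µM over 24 to 48 hours, some lots arrest H9c2 cells and others leave proliferation largely intact. Repeats from one vial cannot reveal this, so such work calls for several lots compared in the same serum and reported separately.

Her cultures receive no antimycin A. She lowers complex III activity by silencing a subunit. Whether lots differ in potency, off-target activity or contaminants, none of those differences can reach her cells.

**2. How should she analyse the experiment?**

She should follow the usual steps for a knockdown with rescue:

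- Calculate population doublings in each well as log2(final count/starting count).
- Calculate the fraction of nuclei that are BrdU-positive.
- Average the wells for each condition within a run, treating the three runs as the independent repeats.
- Compare each silencing RNA with the non-targeting control.
- Compare the rescued cells with the corresponding silenced cells.
- Display the complex III activity measurements beside the growth results.

The counts show whether the population expands, and BrdU shows whether cells are synthesising DNA. Agreement between two independent RNAs argues against an unintended target, and restoration by the resistant copy ties the effect to the subunit.

**3. What should she write, given the supposed results?**

She can take them at face value, since growth is lost with complex III activity and returns with it. She should carry out the design as planned and report that H9c2 proliferation under her culture conditions requires functional complex III.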